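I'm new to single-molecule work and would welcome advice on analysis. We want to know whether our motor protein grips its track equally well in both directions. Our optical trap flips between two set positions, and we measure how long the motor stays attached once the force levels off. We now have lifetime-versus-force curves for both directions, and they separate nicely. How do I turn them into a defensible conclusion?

Curves like yours come from bonds that were first yanked, often at thousands of piconewtons per second, and only then timed. Their separation could reflect the motor's ordinary grip or its response to the yank. Reanalysis cannot distinguish these, because every event shares that history.

Your priority is therefore a slow-loading measurement on the same sample. Leave the trap in place and drive the stage back and forth, choosing stiffness times speed to equal 5–6 pN/s. Score only events that begin with the bead at the trap center. Estimate the loading rate r(F) from the force slope in each event's closing 200 ms. For each direction, convert the rupture-force density p(F) and surviving fraction S(F) into k(F) = r(F)p(F)/S(F), with bootstrapped intervals. Nucleotide-free dynein motor domain will show whether your ramps can detect real asymmetry.

Now plot your inverse mean lifetimes on those curves. If both directions match, your conclusion is supported. If not, state that it depends on the protocol and explore slower flips. This problem is documented for just one dynein fragment, with its mechanism unproven, so your motor may well pass.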